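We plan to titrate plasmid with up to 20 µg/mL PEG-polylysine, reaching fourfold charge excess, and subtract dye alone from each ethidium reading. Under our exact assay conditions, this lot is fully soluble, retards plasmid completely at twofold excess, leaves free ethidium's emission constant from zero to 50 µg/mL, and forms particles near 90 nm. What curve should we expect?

Adding a test substance directly to a reporter raises the question of whether it changes the signal independently of the process under study. Yeast pheromone does, boosting fluorescent reporter protein even from genes that it does not induce. In your field, certain PNIPAm-containing polylysine copolymers quench ethidium by about a quarter, exaggerating exclusion unless each concentration has its own blank.

For that error to arise, the polymer must shift the dye's background. Yours leaves it steady well beyond your highest dose, so a dye-only blank suffices.

Expect fluorescence to fall as the charges approach balance and probably to level off by about twofold excess. The plateau's height has to be measured. Calculate 100 × (sample − dye alone)/(free DNA − dye alone), as planned, and report relative dye accessibility.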